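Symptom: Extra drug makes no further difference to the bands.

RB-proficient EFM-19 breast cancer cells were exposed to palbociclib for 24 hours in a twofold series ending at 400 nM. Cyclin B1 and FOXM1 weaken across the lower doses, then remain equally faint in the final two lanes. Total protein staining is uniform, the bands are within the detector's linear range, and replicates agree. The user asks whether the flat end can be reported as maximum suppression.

Assessment: The upper end of a CDK4 inhibitor series can mislead when the dose also inhibits CDK1 or CDK2. Cells may then gather in G2/M and carry more of these proteins despite being arrested. This series ends at 400 nM palbociclib, within its customary range for CDK4/6 inhibition and well below what direct inhibition of CDK1 or CDK2 in cells would require. The flat end can be read as an ordinary plateau. Most responsive cells have stopped entering S phase, so additional drug has little left to change.

Remedy: Nothing needs correcting. Subtract background, divide each band by its lane's total protein, and scale to vehicle. Fit a decreasing four-parameter logistic curve for each protein, retaining all the lanes. Calculate maximum suppression as 100% minus the fitted lower plateau, and report it with the half-maximal concentration and the variation between replicates.

Faint residual bands are normal after one day, because some cells may still be finishing their cycle. State the exposure time with the result.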